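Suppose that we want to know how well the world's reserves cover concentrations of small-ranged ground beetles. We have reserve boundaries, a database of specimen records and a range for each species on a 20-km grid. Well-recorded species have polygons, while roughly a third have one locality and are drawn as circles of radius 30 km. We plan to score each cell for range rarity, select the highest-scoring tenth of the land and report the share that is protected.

The customary score sums 1/A over a cell's species, where A is range area, but here it gives the circles too much influence. Each covers 2,827 km² and counts about 70 times as much per cell as a beetle ranging over 200,000 km². Expect many tiny, isolated centers, which may mark collecting sites rather than endemism. The coverage figure would depend heavily on whether those sites lie in reserves.

Sum **1/(A + c)** instead, beginning with c = 60,000 km². The 70-fold advantage then shrinks to about fourfold. Project the scores to equal area before selecting the top 10% of land.

That starting value was chosen by eye for ants, so tune it for beetles. Draw centers at c = 0, 15,000, 60,000 and 120,000 km², and overlay record density and recognized endemic areas. Little or no constant is needed if specks are few, or if their species are absent from well-surveyed surroundings. Where specks sit amid unsampled land, take a value that fades them while retaining known small centers, and intersect the resulting centers with the reserves.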